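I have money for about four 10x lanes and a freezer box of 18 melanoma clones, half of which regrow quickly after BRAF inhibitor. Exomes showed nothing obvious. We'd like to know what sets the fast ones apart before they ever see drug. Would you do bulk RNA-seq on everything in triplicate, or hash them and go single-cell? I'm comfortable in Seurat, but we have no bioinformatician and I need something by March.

I'd do bulk. Your comparison is nine clones against nine either way, and bulk measures stable differences more sensitively, with an analysis you can finish by March.

1. Thaw the clones in mixed fast and slow batches, test for mycoplasma, and harvest untreated at matched passage and about 70% confluence. Duplicate cultures are enough, since power comes mainly from clone number.
2. Order stranded poly(A) libraries at 25 million reads each, and ask the core for a count matrix.
3. Check that replicates agree, sum them per clone, and compare groups in DESeq2.
4. Run fgsea and score the melanocytic (MITF, MLANA), neural crest (NGFR) and undifferentiated (AXL, EGFR, low SOX10) states, since signatures can show what single genes miss.

Record drug-free doubling times too, because fast regrowers may simply be fast growers.

The main thing bulk could miss is a rare primed subpopulation, which is well documented in melanoma. Run flow for NGFR, AXL and EGFR while the clones expand, before committing the money. If fast clones differ mainly by a small bright tail, or regrow from a few scattered colonies, choose single-cell instead. Hash all 18, run the same pool on all four lanes, and aim for 2,000 to 3,000 singlets per clone, comparing state frequencies by clone.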